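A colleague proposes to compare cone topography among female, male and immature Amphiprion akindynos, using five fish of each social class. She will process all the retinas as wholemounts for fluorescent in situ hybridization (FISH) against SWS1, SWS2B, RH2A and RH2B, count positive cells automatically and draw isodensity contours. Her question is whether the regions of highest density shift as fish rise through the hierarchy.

Drawing contours from labelled cells is the customary approach, but in this fish it generally produces lower densities and more scatter between animals than counting cones by morphology. With five fish per class, that scatter could easily obscure a shift.

She should reserve one fixed, unhybridized retina per animal and map its single and double cones. FISH on the other retina then supplies their identities. Because SWS1 is found in every single cone, and nearly every double cone pairs an RH2A member with an RH2B member, two morphological maps cover three opsins.

SWS2B needs direct mapping, as it occupies just some temporal single cones. She should look for a pattern that repeats across several fish, marking each cell where there are very few. Repetition supports the pattern but leaves absolute numbers unverified.

For those numbers, she should first count single cones by both SWS1 signal and brightfield in the same well and poorly stained fields, then compare with shrinkage-adjusted fields from the reserved eye. Missing cones in brightfield indicate loss and call for the reserved eye's counts. Missing signal alone calls for better labelling or brightfield counts of whole cone types. Agreement clears that probe for direct counting. If a deficit remains, she can multiply morphological single cone density by the proportion expressing SWS2B in a matched, well-stained field, though this adjustment is unproven.

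Why would hybridized retinas give fewer cones? The cause hasn't been identified. Processing might strip off photoreceptors, or they might stay put and be missed through patchy probe entry, degraded RNA or image processing. Even the size of the gap is uncertain, because it has been judged only from the look of the maps.

The recommendation holds under any of these explanations. She should compare social classes on unhybridized cone maps and keep FISH for identity and the SWS2B distribution.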